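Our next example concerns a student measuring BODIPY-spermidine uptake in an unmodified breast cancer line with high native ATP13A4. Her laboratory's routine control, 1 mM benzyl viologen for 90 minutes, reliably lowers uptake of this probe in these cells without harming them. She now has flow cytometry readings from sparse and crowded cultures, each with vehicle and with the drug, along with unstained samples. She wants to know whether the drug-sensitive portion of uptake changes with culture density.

Each reading arises from the cells' own glow plus the probe they retain, some of which enters by a route the drug inhibits. Subtract the treated reading from the vehicle reading, and you have that drug-sensitive portion.

When would this mislead us? Trouble comes when someone carries benzyl viologen into a different line, particularly one overexpressing ATP13A4, and assumes it still works. Uptake there can be untouched, and the competing substrate MGBG is the better choice. But our student is measuring native uptake in the very line where her inhibitor is established. She has no reason to switch.

She should go ahead as usual. For each density, she removes the unstained background, then subtracts treated mean fluorescence from vehicle mean fluorescence in live cells. She compares those differences across independent cultures and reports the change with its uncertainty. She calls the quantity benzyl viologen-sensitive uptake, since the drug does not identify which protein is responsible. That is exactly the quantity she asked about.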